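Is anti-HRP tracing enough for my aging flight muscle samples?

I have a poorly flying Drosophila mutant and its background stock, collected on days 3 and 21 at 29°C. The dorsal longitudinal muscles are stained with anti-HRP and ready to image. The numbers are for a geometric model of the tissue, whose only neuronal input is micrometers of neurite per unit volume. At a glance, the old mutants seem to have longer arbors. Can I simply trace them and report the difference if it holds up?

Yes, tracing is the right measurement for this job.

HRP length causes trouble when it is used to judge synaptic health. The antibody labels neuronal membrane whether or not the synapses are intact, so an aging mutant can keep or extend its arbor while its boutons lose Synapsin and dPak. Answering that kind of question requires scoring those markers. Your model, however, takes only the length of neurite in a volume. A branch contributes the same length whatever the state of its synapses, and HRP shows you that directly.

You can proceed in the ordinary way.

1. Choose one region of one fiber and use it in every animal. The anterior surface of fiber D is suitable.
2. Keep the field and depth constant, for instance thirty 1 µm slices at 63× with 2.5× zoom. This matters most for your purpose, because the length you recover depends on how much tissue you sample and where.
3. Code the files to hide age and genotype, and confirm the voxel calibration.
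4. Trace all HRP-labeled neurites through each stack in three dimensions, since a flat projection shortens branches that run in depth.
5. Sum the length in µm and divide by the sampled volume in µm³. Keep one value per fly.
6. Fit genotype, age and their interaction, using two-sided tests. Background stocks can gain length too, and the interaction tells you whether the mutant changes by a different amount.
7. Pass each group's mean and uncertainty to the model, with a note of the region they represent.

If the increase holds up, report that old mutants have more neurite per unit volume in that region, and use the value as it stands. You need no additional staining.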